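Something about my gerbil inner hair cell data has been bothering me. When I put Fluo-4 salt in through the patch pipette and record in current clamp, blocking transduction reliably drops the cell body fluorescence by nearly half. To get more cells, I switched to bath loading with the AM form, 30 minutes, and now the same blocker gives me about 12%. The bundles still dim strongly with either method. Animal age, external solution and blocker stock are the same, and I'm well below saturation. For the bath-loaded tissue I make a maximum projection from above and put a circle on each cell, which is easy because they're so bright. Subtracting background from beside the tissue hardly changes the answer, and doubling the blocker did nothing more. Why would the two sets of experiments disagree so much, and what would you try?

My best bet is that your circles are dominated by dye trapped at the top of the cell. The zone beneath the cuticular plate is packed with mitochondria and vesicles, which appear to take up AM dye and stay bright when transduction stops. A maximum projection from above picks out that zone, whereas pipette-loaded salt stays largely cytosolic. If three quarters of the signal is unresponsive, a 48% drop becomes 12%, and background from beside the tissue won't correct that. Bundles stand clear of it, so they still dim.

I'd consider these causes, in order:

1. Dye is trapped apically. Measure mean intensity from halfway down the cell to just inside the basal pole, using the same rule for every group. Try 1 to 2 µM for 15 to 20 minutes at room temperature, then wash for 20 minutes. This only reduces trapping, so still avoid the apex. Exclude swollen or unusually bright cells.

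2. Supporting cells are contributing. Inner phalangeal and border cells wrap the hair cells and load too, so in a projection a neighbour can take over as the hair cell dims. Use single optical sections, well inside the cell and below the nucleus.

3. The cells rest at different voltages. The somatic drop probably reflects hyperpolarisation closing calcium channels, so if patching depolarises the cells, they have more calcium to lose. Check your seals, holding current and pipette buffer.

Start by reanalysing your existing stacks, since the trapping pattern may differ in gerbil. Align them, reslice along each cell's long axis, and plot intensity from bundle to base in control and blocker. Look for persistent apical puncta, keep your region below them, and compare hair cell interiors with their neighbours. If the basal drop grows towards half, you have your answer.

If it doesn't, patch an AM-loaded cell with dye-free internal containing a red tracer. Cytosolic Fluo-4 will wash out, leaving the contaminating signal inside the red outline. If little remains, voltage becomes the main suspect, and you can compare pipette-loaded cells using perforated-patch voltage recordings as a reference.

For more cells, try gently clearing the supporting cells with a suction pipette before loading. If the signal still won't separate, keep pipette loading for effect sizes, or consider virally delivered GCaMP targeted to hair cells.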